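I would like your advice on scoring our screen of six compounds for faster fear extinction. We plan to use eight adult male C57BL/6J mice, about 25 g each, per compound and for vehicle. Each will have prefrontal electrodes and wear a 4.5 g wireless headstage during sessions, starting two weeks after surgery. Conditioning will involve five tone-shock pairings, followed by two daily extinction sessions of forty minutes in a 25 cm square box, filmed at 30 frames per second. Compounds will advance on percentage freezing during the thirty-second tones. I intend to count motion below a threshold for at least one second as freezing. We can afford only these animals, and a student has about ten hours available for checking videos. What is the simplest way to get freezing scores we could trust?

A motion threshold with a one-second minimum usually measures freezing well, so I am asking what else could keep these mice still. Thirty frames per second is ample, the box is easy to film, and two weeks is reasonable surgical recovery. A wireless unit also avoids cable movement.

Its weight troubles me, though: 4.5/25 is 18% of body mass, carried on the head for forty minutes. A tired mouse may rest its head and stop moving, which the software would call freezing. That error could grow late in the session, just when extinction should appear. Vehicle mice carry the same load, but that does not rescue the ranking, because resting could hide real extinction and a mild stimulant could appear to accelerate it.

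Could I correct this afterward? Changing the threshold cannot separate two motionless states. Subtracting pre-tone immobility also removes contextual fear, and a human may struggle to distinguish freezing from resting under a heavy load. Since advancement depends only on freezing, removing the load is simpler than correcting for it.

I would run the screen without the headstage, keep the automated rule, and save recordings for a lighter device or later sessions. Fatigue is an inferred risk, but I would not stake the only cohort on its absence.

My one further precaution would be a blinded video check of one early and one late tone per extinction session, each with its preceding thirty seconds. Seven groups of eight give 56 mice, and 56 × 2 sessions × 2 one-minute clips gives 224 minutes. Allowing double for scoring makes 448 of the student's 600 minutes. The student should mark freezing separately from resting or sedation, using half the mice to set one threshold and the rest to verify it.

I am fairly confident that this will give trustworthy scores, except for any compound that visibly alters movement before the tones.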